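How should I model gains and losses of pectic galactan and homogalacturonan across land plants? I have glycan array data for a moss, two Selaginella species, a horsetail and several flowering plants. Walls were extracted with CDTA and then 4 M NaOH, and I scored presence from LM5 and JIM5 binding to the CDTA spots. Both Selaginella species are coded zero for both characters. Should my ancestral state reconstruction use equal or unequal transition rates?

Either model could report a loss of pectin in Selaginella that never happened. Spikemosses release galactan and homogalacturonan epitopes chiefly in NaOH, so your zeros may only record poor solubility in CDTA. Horsetail galactan may be affected too, though the evidence there is thinner.

Recode those zeros as unknown, then probe both extracts of every species with LM5, JIM5 and LM19. Keep JIM5 in the alkali set despite the expected loss of methyl esters, since it can still recognize homogalacturonan after 4 M NaOH. LM19 covers unesterified material that it might miss.

From unsaturated spots representing the same starting wall mass, compute NaOH / (CDTA + NaOH) to see how extractability varies over your tree. Score an epitope as present if either extract gives a genuine signal, confirming surprises with graded doses of a specific enzyme and buffer controls. Where both are blank, label sections and measure sugars in the walls, extracts and residue before accepting a zero. Compare rate models once the matrix has been rebuilt.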